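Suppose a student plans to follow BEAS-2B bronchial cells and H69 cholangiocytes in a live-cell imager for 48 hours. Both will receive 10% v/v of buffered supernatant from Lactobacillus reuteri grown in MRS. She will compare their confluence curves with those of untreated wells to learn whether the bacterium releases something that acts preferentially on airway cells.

Would a steeper decline in BEAS-2B establish selectivity?

No. MRS causes most of this supernatant's toxicity. By MTT at 24 hours, about 3% broth halves the BEAS-2B signal, against about 30% for H69. If stronger antioxidant and enzyme defences underlie that gap, her curves could merely be displaying those defences.

How should she choose a dose for imaging?

Confluence needs its own calibration. She should image each line for 48 hours in its assay medium with uninoculated, pH-matched MRS, diluted twofold from 40% to below 0.1%, including untreated and cell-free wells. Each line's limit is the highest dose keeping about 90% of untreated confluence.

What if 10% exceeds either limit?

Matched controls cannot prevent the injury. Parallel twofold series of supernatant and broth from 4% to 0.0625% are worth attempting, with no promise of revealing activity. For vesicles, a 10 kDa retentate diluted in RPMI-1640 allows more exposure, although some toxicity persists. For her whole supernatant, she should compare the lines only at or below the lower limit.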